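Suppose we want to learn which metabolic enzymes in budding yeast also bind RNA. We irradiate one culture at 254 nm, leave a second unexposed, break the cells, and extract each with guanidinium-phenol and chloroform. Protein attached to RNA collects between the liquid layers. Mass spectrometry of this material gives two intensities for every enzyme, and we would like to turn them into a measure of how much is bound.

The natural first move is to divide one intensity by the other. Consider what each contains. The irradiated signal is B + F₁, bound plus free protein, while the control is F₀, free protein alone. Their ratio reveals binding only if F₁ equals F₀. However, crosslinked complexes increase free protein recovery, so the ratio can be large even when B is zero. Neither replication nor repeated extraction removes that inequality.

We must therefore make the free terms equal by design. Label a suitable strain by SILAC, irradiate one population, and mix equal amounts before extraction. Each label now contributes the same free amount, F.

To keep F small, emulsify the guanidinium-phenol suspension of complexes with chloroform, then add lithium chloride in isopropanol. Invert gently and rest for one minute, at least five times. Vortex, pellet, rinse with 95% methanol, deplete DNA, and repeat.

The irradiated channel is now CL = B + F, and the control channel is nCL = F. Bound protein is their difference, and total free protein is 2F, which gives:

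S/N = bound/free = (CL − nCL)/(2 × nCL)

Bound fraction = (CL − nCL)/(CL + nCL)

These describe recovered material and do not give cellular occupancy. Summing bound intensity across proteins and dividing by total intensity gives preparation purity. Rank enzymes beside known binders by S/N and abundance, distrusting trace proteins and S/N below 1. Require S/N above 3 for comparisons between conditions.

Finally, B must be shown to carry RNA. Before proteolysis, immunoblot equal aliquots with and without RNase. At the normal mass, the untreated lane contains free protein, while the treated lane also contains released protein. Thus S/N = (treated − untreated)/untreated, and only a gain justifies claiming binding. No gain calls for an independent in-cell assay.

Because support comes mostly from human cultures, check the procedure in yeast with a known binder, a nonbinder, unirradiated material, and an RNA stain confirming digestion.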